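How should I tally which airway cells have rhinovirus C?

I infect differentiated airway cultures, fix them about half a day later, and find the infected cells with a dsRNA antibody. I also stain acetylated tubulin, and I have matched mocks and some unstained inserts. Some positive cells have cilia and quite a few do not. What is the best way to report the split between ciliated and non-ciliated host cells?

**Best answer:** Most people call a cell ciliated if it has an apical tubulin tuft, but this virus can erase that feature. Within 12 hours the tubulin may spread through the cell while nuclear FOXJ1 remains, so some of your bare cells could be ciliated ones.

Add FOXJ1 to the panel on your spare inserts, using isotype-specific secondaries for mouse primaries and conjugated anti-tubulin last. Take your threshold from the mocks. In full-depth stacks spaced at most 1 µm apart, follow each dsRNA signal to its nucleus.

Then let FOXJ1 positivity mean ciliated, tuft or no tuft, and note separately whether tubulin is apical, dispersed or absent. Cells with neither are non-ciliated. Include clearly tufted FOXJ1-negative cells as ciliated, with a flag, and set untraceable ones aside. Per donor, report ciliated infected cells over scorable infected cells, beside the tuft-only figure.

Not every lab sees this, and the data are sparse, so verify it. Bare FOXJ1-positive cells should be commoner among infected cells than among neighbors or mocks. Otherwise, they may just be immature.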